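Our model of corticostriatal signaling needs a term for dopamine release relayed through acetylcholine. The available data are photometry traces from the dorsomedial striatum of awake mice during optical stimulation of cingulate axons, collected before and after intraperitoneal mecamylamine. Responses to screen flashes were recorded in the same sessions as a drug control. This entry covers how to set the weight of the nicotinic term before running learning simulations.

1. Do not fit the weight to the injections. Even 10 mg/kg can suppress visual responses yet spare optogenetic ones, wrongly implying zero.
2. Collect new recordings through an optofluid cannula, so that drug arrives where you measure. Infuse 2 µg/µL mecamylamine at 0.06 µL/min for 10 minutes, expecting to lose roughly half or more.
3. Compute 100 × post-infusion peak / baseline peak, and compare with same-mouse saline sessions to account for rundown.
4. Keep the weight provisional, because block may be incomplete and its specificity is unconfirmed. Check that evoked acetylcholine persists.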